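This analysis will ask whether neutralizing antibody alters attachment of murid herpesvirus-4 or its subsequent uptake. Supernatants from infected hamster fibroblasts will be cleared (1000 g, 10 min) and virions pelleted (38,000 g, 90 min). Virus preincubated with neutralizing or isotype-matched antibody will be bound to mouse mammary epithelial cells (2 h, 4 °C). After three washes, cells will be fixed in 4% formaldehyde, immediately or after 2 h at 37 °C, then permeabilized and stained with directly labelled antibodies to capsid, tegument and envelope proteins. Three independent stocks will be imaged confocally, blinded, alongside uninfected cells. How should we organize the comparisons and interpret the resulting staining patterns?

Your two time points ask different questions: the cold samples report attachment, and the change on warming reports what happens to the bound virus.

One consideration is that infected-cell debris can survive a 1000 g spin and pellet with the virions, and uninfected cells won't control for it. To mislead you, though, it would have to supply much of the cell-bound signal after three washes. Splitting each stock between treatments gives both the same input, and debris should tend to form irregular patches, unlike small, uniform virion puncta. Your multiple markers help distinguish these, so I would expect a minor background that doesn't require redesigning the preparation.

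Epitope accessibility also affects the reading. The neutralizing antibody could compete with your envelope stain, and capsid epitopes can become more accessible after uncoating. Either could change one channel substantially, but neither should mimic a loss of particles across all three. Use a non-competing envelope antibody, and don't require every particle to be triple-positive.

First compare neutralizing antibody with isotype in the cold samples, within each stock, measuring puncta and total signal per cell above the uninfected background. A reduction across markers indicates impaired attachment, whereas envelope loss alone suggests masking. Fewer but brighter puncta suggest aggregation. Then compare each warmed sample with its own cold baseline, using z-stacks to locate the signal. With isotype, expect inward movement and separation of the components as fusion releases tegument and capsids travel towards the nucleus. Normal binding followed by persistent peripheral staining with neutralizing antibody indicates impaired uptake. Inward movement with the components remaining together indicates that uptake occurred but fusion or uncoating was blocked. The design supports these distinctions, although assigning the arrest specifically to endosomes would need a compartment marker.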